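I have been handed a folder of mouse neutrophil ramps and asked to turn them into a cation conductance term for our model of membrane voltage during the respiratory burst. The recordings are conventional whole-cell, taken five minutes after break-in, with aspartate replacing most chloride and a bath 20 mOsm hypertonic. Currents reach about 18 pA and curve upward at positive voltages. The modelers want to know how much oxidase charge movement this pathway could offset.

Ordinarily I would subtract leak and fit what remains as cation current, but that could build an anion conductance into the model. Five minutes of dialysis activates LRRC8A channels despite a bath this hypertonic. Even gluconate permeates them, and I have no grounds to trust aspartate more. I would risk overestimating cation efflux at precisely the depolarized voltages that matter.

I will first compare early and late sweeps, if they were saved. Growing outward rectification would be suspicious, though it would not give me a reliable correction.

I need fresh recordings. Perforated patch would keep the anion current quiet, but spontaneous oxidase activity could complicate things. I will request gluconate solutions with 100 µM NPPB present throughout, pipette ionic strength near 150 mM, and 100 µM free Zn²⁺ against proton current, allowing for gluconate binding. We must verify that the inhibitors spare our conductance.

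I cannot predict the leftover contamination, so I also want a late chloride exchange, with equal free divalents and corrected junction potentials. If outward current barely changes, I can fit those ramps and calculate charge compensation.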